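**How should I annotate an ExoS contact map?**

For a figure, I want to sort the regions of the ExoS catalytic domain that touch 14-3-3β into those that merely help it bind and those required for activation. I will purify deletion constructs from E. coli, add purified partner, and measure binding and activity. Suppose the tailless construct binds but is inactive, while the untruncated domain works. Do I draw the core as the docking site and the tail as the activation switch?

**Best answer:** That drawing would be wrong. Tailless ExoS binds 14-3-3β and is inactive after mixing, but it is active when the two are co-expressed in E. coli. Contacts outside the tail can therefore support activation. Your untruncated control validates mixing only for itself, and binding does not show that an enzyme is in working order.

For each inactive deletion that retains the catalytic residues, make it in the same cells as 14-3-3β and purify the pair together. Assay this beside the mixed version, with strain, induction, enzyme concentration and partner excess matched. Add a co-expressed, catalytically dead mutant to reveal contaminating activity.

You may wonder why sharing a cell should matter. Probably 14-3-3β acts as a chaperone, covering an aggregation-prone surface while the enzyme is being made. It is also possible that expression or purification simply leaves more active complex in one preparation. Your annotation does not depend on which is right, since either way the enzyme can work without its tail. Draw the tail as a contact that is not required for activity in vitro.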